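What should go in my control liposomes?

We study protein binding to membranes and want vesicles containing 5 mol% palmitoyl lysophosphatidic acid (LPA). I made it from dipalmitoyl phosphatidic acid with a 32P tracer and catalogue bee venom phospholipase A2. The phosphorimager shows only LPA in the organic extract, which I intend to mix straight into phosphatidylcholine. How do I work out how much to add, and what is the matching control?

The natural first move is to assume one LPA per starting molecule and put equal palmitic acid in the control. That could leave your vesicles short of LPA and carrying an unmatched lipid. Bee venom preparations can have phosphatase activity that converts LPA to monoglyceride, here monopalmitin. It stays in the organic phase while its former label washes out, leaving your image spotless apart from LPA.

There is no established figure for how much forms, so examine your batch. Neutral lipids crowd the front in phospholipid solvents, so develop a second plate in hexane/diethyl ether/acetic acid, 60:40:1. Include monoglyceride, diglyceride and fatty acid markers, and visualise with primuline. Also measure aqueous inorganic 32P after chromatographic separation from LPA. Its excess over an enzyme-free blank, divided by the input, estimates the share dephosphorylated.

For defined vesicles, isolate the LPA by preparative TLC, confirm its purity by staining and measure it by phosphate assay. Use that value to make up your 5 mol%. Your control can then simply omit the LPA.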